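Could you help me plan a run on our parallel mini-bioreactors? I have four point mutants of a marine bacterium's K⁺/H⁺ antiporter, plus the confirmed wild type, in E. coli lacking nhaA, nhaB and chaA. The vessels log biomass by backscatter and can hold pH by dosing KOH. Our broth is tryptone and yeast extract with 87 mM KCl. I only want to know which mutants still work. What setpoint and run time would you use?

The usual approach is to keep potassium plentiful and raise the pH until the empty vector stops growing, but potassium protects the host too. Your vector strain would grow at pH 8.0, and by 8.5 you could lose functional mutants.

Drop the KCl, set pH 8.0 and switch off KOH dosing, which would feed potassium back in. Don't substitute NaOH. Buffer 10 g/L tryptone and 5 g/L yeast extract with 100 mM HEPES–Tris instead.

Seed at 1% from pH 7.0 starters grown to OD600 1.0 without added KCl. Run at 37 °C and make your calls at 24 hours, since traces may stay flat for half that time.

This recipe has a narrow evidence base, so check it in your vessels. All strains must grow at pH 7.0. At 8.0, wild type must grow while the empty vector and a Na⁺(Li⁺)-only antiporter stay flat. Failing that, use the mildest pH between 7.5 and 8.5 that distinguishes them.

A mutation might merely weaken potassium affinity, so rerun nongrowers with 87 mM KCl. Confirm growers by acridine orange dequenching in everted vesicles, using sodium-free KCl.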